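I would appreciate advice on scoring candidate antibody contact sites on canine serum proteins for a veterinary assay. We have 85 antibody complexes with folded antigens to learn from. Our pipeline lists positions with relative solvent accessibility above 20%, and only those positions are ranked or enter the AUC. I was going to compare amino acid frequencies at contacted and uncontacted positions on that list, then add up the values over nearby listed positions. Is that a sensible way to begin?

Most people would begin with exposed contacts against exposed non-contacts, as you propose, and here that is reasonable.

That choice causes trouble when the AUC covers the entire protein. Buried residues are then among the negatives, and a table built without them loses a strong surface-versus-core signal that an added exposure feature only partly recovers. Your AUC contains only positions above 20% accessibility, so there is no credit for rejecting the core to be lost.

Go ahead and label listed positions within 4 Å of the antibody as contacts. Add pseudocounts, reduce the weight of redundant antigens, and take the log of the contact to non-contact frequency ratio. Sum over neighbours within Cα radius k, using 1 − 0.8d/k at distance d. Choose k between 4 and 28 Å inside training folds separated by homology, and average your per-antigen AUCs within families.

Expect modest discrimination, because surface patches resemble one another. Which background ranks exposed sites best is not settled, so also score an unfiltered table on the same folds using your surface-only AUC.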